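Dear student,

A viral vector is meant to make a protein in one chosen nerve pathway. If that protein kills the pathway, it can turn up in downstream neurons as though it had travelled there. Possibly the dying terminals have simply spilled vector. A harmless control protein would never expose this, because it leaves the terminals whole.

Fly researchers have a related difficulty when they silence smell neurons with a protein switched on by warmth. More warmth makes more protein, which also damages the axons, and the damage can pass for a consequence of silence. In both cases, a tool pushed hard harms the living material that the experiment assumes is intact.

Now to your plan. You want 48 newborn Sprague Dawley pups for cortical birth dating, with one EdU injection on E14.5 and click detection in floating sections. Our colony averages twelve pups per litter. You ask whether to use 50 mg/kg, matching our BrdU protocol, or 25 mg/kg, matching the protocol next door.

You too are putting a tool inside cells and counting on their staying healthy for days, while any injury has time to build. EdU corresponds to those proteins, and the embryos to the nerve fibres. It is more toxic than BrdU, and even one injection above about 25 mg/kg can shrink a rat litter, probably through damage over subsequent divisions. Your error would appear in the budget: at the higher dose, twelve pups per dam may be too hopeful.

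Take 25 mg/kg. Doses of 10 to 25 have little effect on litter size and still label neurons clearly. Budget near the colony average, allowing for ordinary variation, and stagger your orders so that you can compare the first live births with our records. If litters are small and staining is strong, move toward 10 mg/kg before buying more dams.

With best wishes,
Your mentor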